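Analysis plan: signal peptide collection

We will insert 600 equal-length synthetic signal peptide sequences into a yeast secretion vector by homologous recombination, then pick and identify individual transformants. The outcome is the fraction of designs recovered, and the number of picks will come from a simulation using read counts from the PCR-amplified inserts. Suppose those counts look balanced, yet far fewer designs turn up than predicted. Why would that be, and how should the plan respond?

Cloning can leave a balanced pool badly uneven. This is established for roughly 300-base oligos restriction-cloned into E. coli by heat shock, where amplicon forecasts overshoot by about ten percentage points to nearly half the pool. Nobody knows the cause; unequal insertion or growth and too few independent transformants are only candidates. We will not assume yeast recombination is exempt. Before picking, we will sequence inserts from far more scraped colonies than we intend to pick, and simulate from those counts. Those frequencies will set our pick number, and if they put the target out of reach, we will try recloning.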